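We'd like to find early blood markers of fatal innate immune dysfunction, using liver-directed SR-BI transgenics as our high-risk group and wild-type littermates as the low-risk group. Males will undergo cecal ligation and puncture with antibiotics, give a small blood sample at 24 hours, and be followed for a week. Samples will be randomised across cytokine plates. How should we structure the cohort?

Best answer: Plate effects are what most people would warn about, and randomising keeps those from tracking genotype. Consider, though, that you create the high risk by changing where a circulating nutrient goes. Organs that lose out can malfunction with no genetic change in their own activity, adding a second cause of death that follows your group labels exactly.

These transgenics can enter surgery with hardly any adrenal lipid, even though the gland barely expresses the transgene. The liver probably siphons off the HDL cholesterol. Their corticosterone response is then blunted, which can raise mortality, so your immune signature might really be a signature of adrenal insufficiency.

Check Oil Red O staining in about five spare mice per genotype, and add corticosterone to the 24-hour measurements. Build the cohort with steroid and vehicle arms in both genotypes. Inject 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate subcutaneously as surgery ends, then half doses daily for four more days. Assess rescue against each genotype's vehicle mice, as steroids can narrow the risk difference by harming wild-types. If transgenics improve, and their lipid and corticosterone are low, don't attribute their markers to a primary immune defect.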